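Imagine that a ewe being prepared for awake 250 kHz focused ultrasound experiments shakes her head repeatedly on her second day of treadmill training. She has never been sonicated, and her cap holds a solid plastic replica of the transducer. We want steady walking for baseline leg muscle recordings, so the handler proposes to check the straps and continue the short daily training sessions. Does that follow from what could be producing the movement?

Head shaking can come from wearing the equipment, from handling, or from sonication. The last applies to most awake ewes given intensities suited to anesthetized work, and it is dealt with by testing briefly and reducing each animal's dose. That contribution requires ultrasound to be delivered, however, and a plastic replica emits none. With that term at zero, there is no intensity to lower, whichever of the remaining things is bothering her. The handler's proposal follows directly. Check the fit, adjust anything that rubs or slips, and carry on with acclimation.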